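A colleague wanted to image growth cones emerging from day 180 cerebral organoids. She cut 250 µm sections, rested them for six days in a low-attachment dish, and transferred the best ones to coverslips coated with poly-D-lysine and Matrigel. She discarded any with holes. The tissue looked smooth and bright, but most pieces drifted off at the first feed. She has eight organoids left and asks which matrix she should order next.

The six days between sectioning and plating are the detail to act on. Mature slices left floating for several days can fail to adhere to coated glass, however healthy they look. The cut surface may heal into something less sticky, though that mechanism is unproven. Matrigel is a suitable coating, and buying another would leave the likeliest cause in place.

She should cut and plate in a single session, with a rest of only 1–3 hours. She should also keep the pieces with holes. A necrotic core is usual at this age and tends to drop out, leaving a living ring that can settle and send out processes. Slicing earlier to avoid it would bring back the long wait.

For the repeat, she should choose the smallest remaining organoids and leave them intact until about five days before imaging. If she wants a viral reporter, it goes on the whole organoids 48 hours before sectioning. The evening before, she should put 0.1 mg/mL poly-D-lysine on the coverslips. In the morning she should rinse and dry them, apply Matrigel for an hour at 37°C, and rinse with saline.

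She can then embed the organoids in 3% low-melt agarose and cut at her usual 250 µm in ice-cold buffered saline. After the brief rest in the incubator, slices with sound rims go onto the glass through a wide-bore tip, followed gently by medium. They should hold still when she feeds them two days later, and cells and processes should appear within about four days. Staining for a neuronal marker and GFAP will help her tell neurites from astrocytic extensions.

Support for this timing is qualitative, and the longest safe wait is unknown. If her schedule demands a pause, she should first split one batch between immediate and delayed plating on the same coating.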